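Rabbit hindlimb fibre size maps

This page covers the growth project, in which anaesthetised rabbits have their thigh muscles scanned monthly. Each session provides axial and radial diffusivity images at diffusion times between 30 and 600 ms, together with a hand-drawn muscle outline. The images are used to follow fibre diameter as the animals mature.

1. Fit the random permeable barrier model freely to muscle-averaged radial diffusivity, because averaging steadies the free diffusivity estimate, D0.
2. Divide D0 by mean axial diffusivity above 50 ms at each age, since the provisional human ratio of 0.9 may not transfer.
3. Fix voxelwise D0 at your ratio times each rabbit's axial mean. Unscaled axial values probably run high, understating diameter.
4. Bound the membrane time scale τ around the regional estimates to reduce noise.
5. Cross-check diameters against the free fits, because even random parameters look realistic.
6. Leave permeability uninterpreted, as it mainly mirrors your settings.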